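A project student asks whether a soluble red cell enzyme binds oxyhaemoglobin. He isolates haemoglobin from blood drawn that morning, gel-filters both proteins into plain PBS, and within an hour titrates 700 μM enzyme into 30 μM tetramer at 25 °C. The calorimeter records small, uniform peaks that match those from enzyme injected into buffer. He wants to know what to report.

**1. When can haemoglobin handling hide binding?**

It can happen when millimolar oxyhaemoglobin stands overnight without reductant, probably because oxidation damages binding surfaces.

**2. Does that apply here?**

No. His haemoglobin was fresh, dilute and used promptly after gel filtration, so he has no reason to repeat the preparation with β-mercaptoethanol.

**3. How should he proceed?**

He should subtract the blank and report no detectable binding heat under these conditions. As with any calorimetric negative, another temperature tests for near-zero enthalpy, and a pull-down or NMR checks for weak binding.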